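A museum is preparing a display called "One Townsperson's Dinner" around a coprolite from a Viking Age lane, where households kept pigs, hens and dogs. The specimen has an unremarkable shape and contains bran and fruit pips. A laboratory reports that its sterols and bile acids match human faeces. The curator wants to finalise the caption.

**Does the chemistry justify the title?**

No. Human-looking lipids can accompany abundant dog DNA, so even this ordinary specimen might record a dog's dinner.

**What should the curator commission?**

She should have interior material shotgun sequenced, ancient damage verified, and unique reads expressed as dog/(dog + human). With no validated cutoff, blanks, lane sediment and known-source coprolites provide the comparison.

**How should the caption follow the result?**

Authentic, predominantly human DNA supports the title. Dog dominance warrants "possibly canine", with the disagreement explained. Unusable DNA leaves the producer unconfirmed.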